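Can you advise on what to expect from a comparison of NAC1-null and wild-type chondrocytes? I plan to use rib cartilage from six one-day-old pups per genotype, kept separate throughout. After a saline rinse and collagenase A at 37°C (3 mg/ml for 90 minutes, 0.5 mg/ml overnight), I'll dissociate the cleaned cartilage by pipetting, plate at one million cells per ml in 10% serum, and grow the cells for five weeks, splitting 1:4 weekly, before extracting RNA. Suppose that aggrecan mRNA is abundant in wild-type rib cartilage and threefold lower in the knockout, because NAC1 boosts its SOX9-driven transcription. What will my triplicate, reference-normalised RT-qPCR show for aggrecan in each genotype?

Expect low aggrecan mRNA in both genotypes, with the threefold difference probably reduced or lost. You are unlikely to recover the pattern present in the cartilage.

The reason is the five weeks of expansion. Chondrocytes grown as monolayers in serum begin to dedifferentiate within the first passage or two. Weekly 1:4 splits amount to roughly eight to ten doublings, by which time the cells will be largely fibroblast-like, with much less SOX9, aggrecan and collagen II, and more collagen I. Although both genotypes share this treatment, it does not cancel out, because NAC1 acts by boosting the very SOX9-driven transcription that is being shut down. Any remaining difference could instead reflect different rates of dedifferentiation or fibroblast overgrowth. Reference normalisation and triplicates cannot correct for that.

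Extract RNA directly from cleaned cartilage, from freshly isolated cells, or from unpassaged, dense cultures within a few days. Keep each pup as a biological replicate, and measure Sox9, Col2a1 and Col1a1 alongside aggrecan. You should then see abundant aggrecan in wild type and about a third as much in the knockout.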